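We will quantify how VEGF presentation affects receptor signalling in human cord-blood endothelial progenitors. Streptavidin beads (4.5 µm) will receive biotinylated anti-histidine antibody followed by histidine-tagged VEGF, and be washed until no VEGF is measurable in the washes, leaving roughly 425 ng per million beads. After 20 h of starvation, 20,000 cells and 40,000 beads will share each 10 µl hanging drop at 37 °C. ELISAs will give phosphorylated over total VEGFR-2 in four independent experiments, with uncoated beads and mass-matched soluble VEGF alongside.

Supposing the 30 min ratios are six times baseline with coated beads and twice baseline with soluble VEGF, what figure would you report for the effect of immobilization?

Let's work out the dose first. Our 40,000 beads carry 17 ng, so the matched soluble drop contains 1.7 µg/ml, far above receptor saturation. Losses to plastic or the drop surface are unlikely to leave it underdosed.

The histidine-antibody link is reversible, and clean washes don't exclude release at 37 °C. Even 1% release would give an active 17 ng/ml. But the entire dose in solution gives only twice baseline, so leakage could explain sixfold only if a lower dose worked three times better. High doses can suppress signalling, but that is a lot to ask, particularly with concentrated VEGF still touching the cells.

Then we have the supposedly inert parts. Streptavidin surfaces and bead contact could engage adhesion receptors, which our uncoated beads test. The antibody holds VEGF in clusters, but that belongs to the presentation we are studying.

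Finally, soluble VEGF signalling usually peaks within minutes, followed by receptor internalisation, so our ratio may reflect persistence more than peak strength.

Provided uncoated beads stay at baseline, we would report threefold higher phosphorylated over total VEGFR-2 with immobilized than with mass-matched soluble VEGF at 30 minutes, quoting the sixfold and twofold values alongside.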